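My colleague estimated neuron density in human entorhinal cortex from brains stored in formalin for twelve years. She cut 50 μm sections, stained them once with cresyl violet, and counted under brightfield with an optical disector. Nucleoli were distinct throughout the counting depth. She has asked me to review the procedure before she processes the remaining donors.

Her procedure can go ahead. Thick sections of long-fixed brain need extra care when the label is an antibody, which may stain only the surfaces after 72 hours. Immunofluorescence then benefits from ultraviolet exposure beforehand and one or two more rounds of fresh primary. Cresyl violet, however, is a small dye that readily enters sections this thick, as her visible nucleoli confirm, and autofluorescence does not affect brightfield counts. She should stain the remaining donors once and count them in the same way.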